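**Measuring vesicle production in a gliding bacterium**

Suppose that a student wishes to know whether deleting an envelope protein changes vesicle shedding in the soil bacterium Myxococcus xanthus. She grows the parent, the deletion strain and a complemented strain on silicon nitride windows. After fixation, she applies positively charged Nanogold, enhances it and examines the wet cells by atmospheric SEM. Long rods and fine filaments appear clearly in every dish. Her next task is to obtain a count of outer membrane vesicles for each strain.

A preparation that displays cells well may still conceal their vesicles. Although vesicles derive from the negatively charged outer membrane, cationic gold leaves them poorly visible, most likely because so small an object carries little label. Counting at this stage could erase a true difference between strains.

The remedy is to build up metal in the membrane itself by modified NCMIR staining. Osmium binds the lipid, thiocarbohydrazide links it to a second deposit of osmium, and uranium and lead strengthen the signal.

The full sequence occupies two days and requires a fume hood. Steps run at room temperature unless marked otherwise. An asterisk calls for distilled water washes afterward, initially three of three minutes each.

| Step | Treatment | Duration |
|---|---|---|
| 1 | Fix in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, then rinse. | 30 min |
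| 2* | Label with 6 µM cationic 1.4 nm Nanogold. | 20 min |
| 3* | Enhance the gold. | 10 min |
| 4 | Wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. | Untimed |
| 5* | Stain with 2% osmium tetroxide and 1.5% potassium ferricyanide in the step 4 buffer. | 20 min |
| 6* | Treat with filtered 1% thiocarbohydrazide. | 20 min |
| 7* | Restain with 2% aqueous osmium tetroxide. | 30 min |
| 8* | Soak in 2% aqueous uranyl acetate at 4 °C. | Overnight |
| 9* | Contrast with 0.4% lead citrate. | 2 min |

Specimens are viewed at 30 kV, at up to about 20,000×, beneath approximately 10 mg/mL glucose to scavenge radicals. Counts are expressed per cell and per 100 µm². They cover only the 2–3 µm or so nearest the film, and total shedding requires an additional assay of the supernatant.

The benefit is known only qualitatively, in one species. The student should test it on purified vesicles with and without counterstain, learn the appearance of precipitates from stained sterile medium, and establish budding by negative-stain TEM.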